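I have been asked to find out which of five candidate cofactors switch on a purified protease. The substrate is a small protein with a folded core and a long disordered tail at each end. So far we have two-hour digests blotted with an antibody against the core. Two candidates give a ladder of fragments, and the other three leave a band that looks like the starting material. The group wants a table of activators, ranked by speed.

I cannot call those three inactive yet. A cofactor can change where the protease cuts, and a substrate missing only a tail tip keeps its core epitope and may run with the intact protein. The ladders only prove that the blot detects deep cuts.

I need a signal that leaves with the shortest clip, so I will put one dye on a cysteine at the very tip of the preferred tail. Since I do not know which tail that is, I will label each end in separate batches and compare them.

After removing free dye, I will run time courses on Tris-Tricine gels, keep the front on, and scan whole lanes before staining. Any product accumulating above the no-cofactor and no-enzyme controls counts, however tiny. Products should rise as full-length signal falls, and catalytically inactive enzyme should give none.

For the table, I will normalize full-length fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. I will rank by initial rate, k(1 − P), and list fragment sizes separately.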